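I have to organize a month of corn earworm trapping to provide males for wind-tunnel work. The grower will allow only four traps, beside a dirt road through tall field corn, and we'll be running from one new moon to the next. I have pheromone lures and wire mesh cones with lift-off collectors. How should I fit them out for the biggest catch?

So far I've only provided something to smell. Night fliers have sensitive eyes, and a scented object that merges with the scenery may be reached less often than one that stands out. My mesh will merge with that wall of corn, so I'd probably forfeit males, with no way to compensate by adding traps.

For this species, the useful cue seems to be brightness more than hue. White and yellow both do well and probably look similar to the moths, so I needn't change colors with the moon.

I'll tie white cheesecloth around each cone, with a separate piece around its collector, and leave the entrance and funnel free. Road dust will darken it, so I'll carry spare cloth. Since the benefit is sometimes small and sometimes large, I'll begin with two wrapped and bare pairs, switch places nightly, and compare shares of the catch before wrapping all four.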